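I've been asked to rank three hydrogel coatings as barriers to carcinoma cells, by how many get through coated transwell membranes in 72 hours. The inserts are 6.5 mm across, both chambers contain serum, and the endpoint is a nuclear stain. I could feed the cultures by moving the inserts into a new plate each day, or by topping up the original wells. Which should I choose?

Both would feed them. But one involves repeatedly leaving part of the system behind, and I'm making a claim about everything that passes. If what gets discarded differs between groups, even flawless counting gives a distorted comparison. Retinal mounts have this problem: dissection removes varying amounts of the sparse outer edge, so totals read low and densities read high.

My trimmed edge would be each day's old plate, along with any cells that had left the membrane. Leakage would be underestimated. I don't know whether these coatings affect anchoring, but if one does, it could rank as the best barrier just because its cells don't stay to be stained.

In assays this long, with serum on both sides, cells do get through and then sink to the well floor. I'll top up the original wells, equally for all coatings, and count there as well. At 72 hours I'll collect viable floating cells, then fix and count both the floor and the underside. The floor has about six times the area, so I'll convert fields to totals before adding, and rank the coatings on the sum.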